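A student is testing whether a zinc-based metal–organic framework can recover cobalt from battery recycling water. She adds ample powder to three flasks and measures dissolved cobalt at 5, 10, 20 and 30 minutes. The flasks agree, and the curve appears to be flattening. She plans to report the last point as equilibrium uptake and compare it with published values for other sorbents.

**1. What could she get wrong by reporting now?**

She could overstate equilibrium uptake while believing she had understated it. A framework that transforms in solution may release metal it has already captured, so the flattening could be the top of a peak. Ample powder offers no guarantee against this, and matching flasks show only repeatability. For copper on ZIF-8, final uptake can be around a fifth to a quarter short of the 30-minute reading. That behaviour is not found consistently across laboratories, and she must check whether her material releases any cobalt at all.

**2. How should she obtain the equilibrium value?**

Above all, she should keep sampling. She can repeat her four time points and add 45, 60, 75, 90 and 120 minutes, 6 hours and 24 hours, removing the solid straight away each time. Uptake is q = (C₀ − Cₜ)V/m, the fall in concentration multiplied by solution volume and divided by initial powder mass. The quantity C₀V/m gives only an upper limit.

She should then graph dissolved cobalt against time. A minimum followed by an increase larger than the spread between flasks indicates release. Equilibrium uptake comes from the late stretch where several consecutive points agree within error, and any maximum is reported separately as transient.

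**3. What should she verify before making comparisons?**

If she fits the pseudo-second-order equation, t/q = 1/(kqₑ²) + t/qₑ, she should look for curvature in t/q against t. The equation cannot describe a decline, so its rate constant k and equilibrium uptake qₑ are unreliable if one occurs.

She should also record diffraction patterns before and after contact, and weigh and digest the recovered powder to account for both cobalt and zinc. If a new phase has formed, her plateau describes that product. Finally, she should use only published values obtained at similar contact times and metal-to-sorbent ratios.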